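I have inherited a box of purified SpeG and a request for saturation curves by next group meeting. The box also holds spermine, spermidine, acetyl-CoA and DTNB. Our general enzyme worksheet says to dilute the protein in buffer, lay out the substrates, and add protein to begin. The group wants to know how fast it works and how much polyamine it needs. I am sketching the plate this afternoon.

What will the enzyme be sitting in before the reaction? That matters here, since SpeG binds polyamine allosterically as well as acetylating it. Following the worksheet, I could report an efficiency near a thousandth of the primed value, along with spermine cooperativity that primed enzyme lacks. So the polyamine under test goes into every dilution, and acetyl-CoA goes in at the end.

My first tube will contain 100 µg/mL protein and 4 mM polyamine. My 40× stock will contain 0.4 mM, which leaves 10 µM to count in each reaction. I will dilute it twentyfold into doubled test concentrations, let 50 µL per well pre-incubate, and start with 50 µL of 2 mM acetyl-CoA. I don't know how long priming takes, so I will try increasing waits until the rates agree.

At a few hundred turnovers per second, even 1 nM enzyme could exhaust my lowest wells. I will shorten those reactions toward 10% conversion.

I can't assume how much priming itself contributes, so I will include matched unprimed rows and put the addition order on my slide.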